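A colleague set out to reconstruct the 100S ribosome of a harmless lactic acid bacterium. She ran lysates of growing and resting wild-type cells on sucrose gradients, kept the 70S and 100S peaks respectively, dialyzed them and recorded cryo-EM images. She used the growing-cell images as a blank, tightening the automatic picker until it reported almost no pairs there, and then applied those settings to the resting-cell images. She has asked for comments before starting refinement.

The blank is the main thing to change. Lactic acid bacteria typically have long-form hibernation promoting factor (HPF), and their dialyzed 70S material may be rich in real dimers. HPF of this type pairs with itself, leaving a lone ribosome with a spare binding domain that probably catches a vacant ribosome later. By tuning the picker to find nothing in those images, she may have set it to reject her target while also discarding a useful dataset.

She should drop those settings and look through both sets of micrographs, prepared for them to resemble each other. If she still wants a blank, it should come from a mutant missing HPF or its C-terminal dimerization domain.

Next, she should annotate some images from each set by eye. With D dimers and M monomers, the proportion of ribosomes in dimers is 2D/(2D+M). That figure applies to the grid and should not be reported as a cellular value.

These annotations become the standard for the picker. Whole dimers tend to be picked off center because their middles are nearly empty, and 2D and 3D classification may not clear out monomers. Manual picking is the fallback. Locating single ribosomes and then their partners might also work, but needs the same validation.

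True pairs will repeat a 30S–30S contact, though in several rotational states, whereas accidental neighbors will not. She should classify the pairs from both fractions in one job, retain their origins, and merge them if the classes draw on both. A soft mask around one ribosome or subunit should then give much finer detail than refining the entire dimer.

The mechanism is inferred, and its generality is untested. She can examine her own dialyzed 70S sample by mass spectrometry for HPF and by a second gradient, where a 100S peak would establish pairing before vitrification.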